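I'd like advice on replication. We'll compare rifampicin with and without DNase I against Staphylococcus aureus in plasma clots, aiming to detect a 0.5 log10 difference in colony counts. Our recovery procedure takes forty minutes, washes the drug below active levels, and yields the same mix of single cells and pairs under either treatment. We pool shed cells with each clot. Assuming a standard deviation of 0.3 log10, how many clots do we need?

Most people would first ask about rifampicin reaching the plates, but your washes cover that.

A power calculation also presumes that a count means the same thing in both arms, which fails if treatment changes how many individuals travel together. Biguanide sanitizer, for instance, can seem to destroy bacterial viruses merely by sticking them into clumps that each score once. DNase probably does the reverse to staphylococcal aggregates, raising colonies per living cell and concealing killing however many replicates you run.

That requires unequal clumping at plating, and your suspensions are equally dispersed. The pairs cause the same slight undercount in both arms, which cancels in the log difference.

Use the ordinary two-sample calculation. For 80% power at a two-sided 5% level, you need about seven independent clots per arm. Report the difference in mean log counts with its confidence interval.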